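Dear Ines,

How much of a process can one test vouch for? Algae kept long in darkness can retain a healthy-looking fluorescence ratio, which describes the potential efficiency of their remaining photosynthetic machinery. Yet put them under light, and there may be no measurable flow of electrons through it.

Similarly, a bacterial colony that clears milk agar seems able to feed itself on protein. Clearing mainly takes one secreted enzyme, however, and growth takes a second, for which some mutants depend on their neighbours. Both tests certify one requirement and miss a failure in the next.

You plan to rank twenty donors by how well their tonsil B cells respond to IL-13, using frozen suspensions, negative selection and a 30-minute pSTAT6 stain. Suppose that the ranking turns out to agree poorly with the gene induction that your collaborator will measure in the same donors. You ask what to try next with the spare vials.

Your stain also certifies just one requirement. Phosphorylation corresponds to the fluorescence ratio or the cleared agar, and gene induction to electron flow or growth. Donors who fail between the two would be placed too high, however many replicates you added.

In blood B cells there is a known reason for such failures. A truncated form of IL-13Rα1, whose abundance differs between people, triggers pSTAT6 but opposes the full-length receptor's later effects. I suspect the same in tonsil, though that needs checking.

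So pilot a later output. Culture each donor's cells with and without IL-13, starting at 20 ng/mL, and stain for viability, CD19 and CD23 at 24 and 48 hours. Collect RNA alongside for isoform-specific RT-qPCR. If my suspicion is right, donors with strong phosphorylation and little CD23 should have relatively more truncated transcript. Provided that the pilot gives clear induction, rank on the treated minus untreated percentage of CD23-positive live B cells, and keep pSTAT6 as supporting information.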